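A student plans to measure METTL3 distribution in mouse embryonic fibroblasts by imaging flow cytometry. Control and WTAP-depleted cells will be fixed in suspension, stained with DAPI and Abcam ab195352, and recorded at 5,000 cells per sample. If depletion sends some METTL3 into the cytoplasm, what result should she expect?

The measurement assumes that a molecule is equally easy to label in every state. Yet labelling requires an exposed site, and a protein's neighbours or its own shape can bury one. The mouse membrane protein TMC1 reaches the cell surface but takes up little surface biotin label, probably because the lysines that would react are tucked against the membrane or otherwise tied up.

Here the vulnerable site is the antibody's epitope. If it is inaccessible outside the nucleus, the nuclear-to-cytoplasmic ratio will be too high, and movement will resemble nuclear loss or no change.

In conventional immunofluorescence, ab195352 does largely miss cytoplasmic METTL3, despite passing knockdown validation and detecting both pools on western blots. Masking is an unproven explanation, and in these cells and this instrument the failure is a suspicion to test. She should use Proteintech 15073-1-AP, with a pilot comparing both antibodies against blots of clean fractions and staining of tagged METTL3. She should calculate ratios only once her stain follows a cytoplasmic rise seen by those independent methods.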